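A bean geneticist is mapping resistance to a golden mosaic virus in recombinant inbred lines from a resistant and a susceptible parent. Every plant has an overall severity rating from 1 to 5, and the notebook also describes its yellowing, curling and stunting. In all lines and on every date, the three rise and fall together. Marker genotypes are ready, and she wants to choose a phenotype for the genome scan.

Start with how a rating arises. Let V be viral load, and write yellowing as Y(V), curling as C(V) and stunting as T(V). An observer guided by the worst symptom records approximately

S = max(Y, C, T).

Suppose a gene lowers V to V/10. If curling is already at its ceiling at V/10, S stays high even though Y falls. Differing thresholds are an unproven explanation, but such a split can occur when a single gene is moved into a susceptible background. Each symptom then needs its own score, compared with susceptible controls and viral load.

The loss of information therefore requires symptoms that disagree. In these beans they vary together, so each is an increasing function of one underlying severity, D. Their maximum also increases with D, as does their sum. Hence S ranks the lines essentially as any individual symptom would, and splitting it would add tests with little new information.

She should use the overall rating, summarise it by line for each date, and run the usual scan with a permutation threshold.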